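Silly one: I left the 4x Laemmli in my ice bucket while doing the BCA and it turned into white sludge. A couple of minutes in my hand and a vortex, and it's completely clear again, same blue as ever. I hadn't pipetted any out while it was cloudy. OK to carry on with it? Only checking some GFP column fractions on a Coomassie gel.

Yes, carry on. The sludge was SDS, which comes out of solution in the cold and redissolves unharmed on warming. Since you took none out while it was cloudy and it's now clear and mixed, the concentration hasn't changed. Just keep it on the bench while you prepare your fractions.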